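Short anthers and starchless pollen mark zinc poisoning in wheat that lacks the transporter MTP1. Plain compost supplies enough zinc to sterilise these plants, so adding more leaves the harvest unchanged at nothing. Any factor can look unimportant when the comparison group already gets it from its surroundings.

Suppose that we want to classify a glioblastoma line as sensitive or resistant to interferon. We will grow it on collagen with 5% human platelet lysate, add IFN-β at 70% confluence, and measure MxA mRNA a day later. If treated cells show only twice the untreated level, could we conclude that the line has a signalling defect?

Ask what the untreated cells are living in. An undefined mixture can deliver the very stimulus we mean to add, leaving a small difference between two stimulated groups. With lysate in place of compost and interferon in place of zinc, we risk calling a responsive line resistant. As an illustration, the same added signal that gives a sixfold rise gives only twofold on a baseline five times higher.

Human platelet lysate can turn on this pathway in glioblastoma cells, from IRF3 through IFN-β to MxA, and cutting it to 2.5% leaves signalling active. Transfer cells to 10% fetal bovine serum, trying two or three passages first. Measure resting phospho-STAT1 and MxA beside a lysate culture at equal density, normalising both to serum. Classify the line only after challenging serum-grown cells whose baseline has settled.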